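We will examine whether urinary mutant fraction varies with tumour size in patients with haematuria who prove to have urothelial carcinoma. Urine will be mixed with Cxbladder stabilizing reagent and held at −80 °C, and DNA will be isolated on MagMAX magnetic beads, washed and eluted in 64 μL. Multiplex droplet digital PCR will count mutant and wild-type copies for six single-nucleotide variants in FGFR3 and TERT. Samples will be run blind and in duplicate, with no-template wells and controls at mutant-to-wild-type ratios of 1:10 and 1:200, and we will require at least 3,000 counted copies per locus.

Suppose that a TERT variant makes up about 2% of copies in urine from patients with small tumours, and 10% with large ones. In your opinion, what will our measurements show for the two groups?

Your measurements should show a TERT mutant fraction of about 2% in the small-tumour group and about 10% in the large-tumour group, with the fivefold difference clearly resolved.

At your minimum of 3,000 copies, a 2% sample contains about 60 mutant copies and a 10% sample about 300. Counting error gives rough 95% intervals of 1.5–2.5% and 9–11% for a single measurement, and combining duplicates will narrow these further. Even the lower fraction is about four times that of your 1:200 control, while the 1:10 control sits close to the higher one. The no-template wells will reveal reagent contamination, and blinding protects against biased placement of droplet thresholds.

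Extraction could distort these fractions if the beads recovered mutant and wild-type DNA unequally. However, binding depends on the DNA backbone and fragment length, and a single base substitution gives the beads essentially nothing to select on. Losing half the DNA would reduce the number of copies counted while leaving the expected proportion unchanged. Tumour DNA can differ in fragment length from normal DNA, but any modest effect on recovery would act in the same direction in both groups. To erase your difference, relative mutant recovery would have to be roughly five times poorer for large tumours than for small ones, which is implausible with identical stabilisation and extraction.

Individual patients will scatter around their group values, because tumour shedding and the amount of normal DNA from leukocytes and urothelium vary. That spread is part of the urinary mutant fraction you have set out to measure, and the design is well suited to measuring it.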